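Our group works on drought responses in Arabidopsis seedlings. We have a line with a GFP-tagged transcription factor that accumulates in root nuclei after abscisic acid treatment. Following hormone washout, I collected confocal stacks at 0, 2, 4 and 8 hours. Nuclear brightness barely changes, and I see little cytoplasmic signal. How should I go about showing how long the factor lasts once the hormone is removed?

Fluorescence reports GFP, a tough protein that can survive the destruction of whatever it was fused to. Your factor could therefore be declining in nuclei that still glow. Free GFP normally spreads through both nucleus and cytoplasm in plants, so weak cytoplasmic signal is somewhat reassuring, but it is not proof. Apparent nuclear retention comes from limited fungal evidence, so image a GFP-only line for comparison.

The deciding measurement is an anti-GFP Western of roots frozen at each imaging time. Grind them cold with protease inhibitors, load about 20 µg per lane, and keep the whole range from full-length fusion to 27 kDa GFP. Run untagged roots, a light GFP-only sample, and a stable fusion that will expose breakdown during extraction.

Using unsaturated bands, calculate intact fraction = full-length signal / all GFP-specific signal. If it remains high, brightness is a reasonable stand-in. If it declines, read persistence from the loading-normalized full-length band, and blot isolated nuclei for nuclear amounts. Until then, you have shown lasting fluorescence, and the factor's own persistence is unknown.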